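Dear student,

An actin biochemist naturally assumes that protein which polymerises will scatter more light. Yet an actin relative from a salt-loving microbe can assemble well enough to sediment while giving no scattering signal. Its filaments probably have to bundle first. An optical method can thus require larger structures than the process itself does.

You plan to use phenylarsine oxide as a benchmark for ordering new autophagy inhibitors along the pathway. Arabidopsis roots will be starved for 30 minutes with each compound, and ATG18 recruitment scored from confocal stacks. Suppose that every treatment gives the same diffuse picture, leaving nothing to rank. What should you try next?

You too would be detecting a small event only once it builds something conspicuous, so all failures short of that size look alike. Membrane binding is your polymerisation, and a punctum your bundle. You could end up filing different blocks together under failed recruitment.

Your benchmark itself leaves ATG18 in the membrane fraction, and raises ATG5 there, despite the lost puncta. The biochemist can encourage bundling with a crowding agent; you should borrow the centrifuge instead. Pellet membranes from identically treated roots at 137,000 × g for 20 minutes, and compare early proteins with vehicle, normalizing to PIP2;7 and checking totals. Measure lipidated ATG8 separately on a 13% gel with 6 M urea, and order the compounds using both results.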